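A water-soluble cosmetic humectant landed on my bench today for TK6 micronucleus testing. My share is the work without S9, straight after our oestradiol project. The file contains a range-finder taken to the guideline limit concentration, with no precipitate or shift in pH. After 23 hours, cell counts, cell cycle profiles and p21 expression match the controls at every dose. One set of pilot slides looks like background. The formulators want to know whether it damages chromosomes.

A quick "negative" from those slides would mistake a pilot for a valid test. I need both standard arms, working controls and repeats.

Do I also need 48 hours of treatment? That precaution, itself thinly supported, is for compounds like oestradiol that hold up the cell cycle and can escape detection after a day's exposure plus recovery. This humectant leaves growth, cycle distribution and p21 unchanged right up to the limit. The cells are dividing normally while exposed, so I'll use the ordinary schedule.

1. I'll seed at 100,000 cells/mL and dose the following day. One arm gets 4 hours and is harvested at hour 27. The other gets 23 hours and is harvested at hour 46. Each has time-matched vehicle and positive controls.

2. When treatment ends, I'll wash the cells and only then add cytochalasin B at 4.5 µg/mL. I'll keep densities under a million per mL and note any dilutions.

3. For toxicity, I'll count companion cultures lacking cytochalasin B. Doublings are log2(final count/initial count), adjusted for dilution, and relative population doubling is 100 × treated doublings/control doublings.

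4. I'd normally aim the top dose at around 50% relative population doubling. Since this material is soluble and doesn't inhibit growth, the limit concentration becomes my top dose, with at least two lower ones.

5. I'll score binucleated cells on coded slides, ideally from three independent runs. I'm looking for a significant, concentration-related rise outside our historical control range at acceptable toxicity.

6. I'll attach the end-of-exposure cell cycle and p21 data to the report, since they already provide the check for arrest that I'd want behind a negative.

If both arms are valid and show no increase, I'll report the humectant as negative without metabolic activation and pass the file on for the S9 work.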